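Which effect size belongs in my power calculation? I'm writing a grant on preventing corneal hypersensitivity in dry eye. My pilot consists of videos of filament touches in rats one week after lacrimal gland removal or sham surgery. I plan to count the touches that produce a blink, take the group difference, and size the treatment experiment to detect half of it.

Check the direction of the effect first. That soon after surgery, rats may blink less while the filament presses yet blink often once it is withdrawn. Your count merges these, so you could budget animals to prevent a hypersensitivity that is absent. Step through each video and calculate the share of valid touches where closure starts before the tip leaves. Take your difference and variance from that score, reporting release-only and combined shares separately. The reversal is sparsely documented, but if your pressure score is below sham, revise the aim before calculating power.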